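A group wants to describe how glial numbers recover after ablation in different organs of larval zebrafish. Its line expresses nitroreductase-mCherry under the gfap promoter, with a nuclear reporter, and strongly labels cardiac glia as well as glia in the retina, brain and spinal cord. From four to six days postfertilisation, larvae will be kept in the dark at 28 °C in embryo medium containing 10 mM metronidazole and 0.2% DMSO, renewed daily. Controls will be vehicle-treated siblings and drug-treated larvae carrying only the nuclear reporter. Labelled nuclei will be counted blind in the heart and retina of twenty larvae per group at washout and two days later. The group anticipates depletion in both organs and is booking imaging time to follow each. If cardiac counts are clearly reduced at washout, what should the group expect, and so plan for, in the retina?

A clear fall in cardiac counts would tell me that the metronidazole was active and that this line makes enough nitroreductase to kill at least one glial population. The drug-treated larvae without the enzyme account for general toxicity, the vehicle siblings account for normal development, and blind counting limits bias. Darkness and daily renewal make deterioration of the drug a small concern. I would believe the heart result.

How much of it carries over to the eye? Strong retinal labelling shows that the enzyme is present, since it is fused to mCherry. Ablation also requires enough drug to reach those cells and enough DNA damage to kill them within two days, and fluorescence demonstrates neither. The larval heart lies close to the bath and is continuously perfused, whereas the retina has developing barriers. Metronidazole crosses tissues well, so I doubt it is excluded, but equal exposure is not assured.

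Exposure only has to be sufficient, however, and the way the drug is given makes that likely. The whole larva sits in 10 mM metronidazole for two days, with fresh solution daily. The eye is bathed as well as perfused, and a small, largely uncharged molecule has only a fraction of a millimetre to travel. Any head start the heart enjoys should count for little over that time. With the enzyme strongly expressed in retinal glia and the drug shown to be active, I have no good reason to expect those cells to be spared.

The two organs need not lose the same fraction or recover at the same pace, but such differences are what the group has set out to describe. Counting each against its own controls at both times will show them. As a cheap precaution, I would note condensed or fragmented nuclei separately in the same images, so that dying cells are not scored as survivors.

I would expect retinal glia to be depleted too, and would book imaging for both heart and retina at washout and two days later, as planned.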